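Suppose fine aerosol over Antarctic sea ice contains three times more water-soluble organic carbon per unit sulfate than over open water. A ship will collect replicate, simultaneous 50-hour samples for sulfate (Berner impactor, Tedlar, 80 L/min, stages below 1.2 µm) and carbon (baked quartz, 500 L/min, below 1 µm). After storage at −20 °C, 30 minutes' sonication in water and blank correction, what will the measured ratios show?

Let's put the two air volumes on the board first. In 50 hours, the impactor draws 240 cubic metres and the quartz sampler draws 1,500. We divide each blank-corrected mass by its own volume, so the different flows drop out. We then compare carbon per sulfate over ice with the same quantity over water, which also cancels any constant proportional difference in collection or extraction.

What might fail to cancel? We count sulfate up to 1.2 µm but carbon only up to 1 µm, and open-water air could carry more sea-salt sulfate in that gap. Most fine sulfate, however, sits in particles well below either cut. If the extra slice added, say, 15% over water and 5% over ice, our threefold contrast would become about 3.3. To create the whole contrast, that narrow slice would need to hold about twice as much sulfate as all the smaller particles, in one air type only. That is implausible.

We should also consider that quartz can adsorb organic vapours and lose semivolatile material. Field blanks do not fully capture this, and an equal carbon addition to both classes would tend to compress the contrast. At similar sulfate levels, pulling three down to two would take an addition equal to the entire open-water carbon loading. In clean air, with a large sampled volume and finite adsorption capacity, a smaller effect is likelier. Frozen storage should preserve both analytes, and water sonication recovers the soluble fractions we want.

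So we should measure roughly three times more water-soluble organic carbon per unit sulfate over sea ice than over open water. The absolute ratios may carry modest sampler biases, but simultaneous sampling with the same arrangement in both regions should preserve the contrast.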